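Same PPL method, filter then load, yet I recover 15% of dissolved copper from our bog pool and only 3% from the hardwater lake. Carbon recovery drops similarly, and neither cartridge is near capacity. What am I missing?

My best bet is a missing acidification step. If you really go straight from filter to cartridge, each sample is loading at its own pH. PPL retains organic acids best when they are protonated, which is why the usual method loads at pH 2. A bog pool near pH 4 is partway there, whereas in a hardwater lake near pH 8 the acids are ionised and mostly pass through, taking their copper along. That fits carbon and copper falling together. If you already add a fixed dose of acid, the lake's alkalinity may be neutralising it.

The next likeliest cause is a real difference in the organic matter. Bog material is aromatic and readily retained, while lake material is often more hydrophilic. Calcium binding may also affect retention, but I would look at that last.

To tell these apart, split each filtered water and load duplicates at native pH and at a measured pH of 2, using trace metal grade HCl. Add a lake portion adjusted to the bog's pH, letting the carbon dioxide escape and rechecking before loading. Keep volumes and flow equal, include a blank, and measure carbon and copper in the feed, flow-through, rinse and eluate. Freshwater carbon recovery at pH 2 is commonly around 60%, though it can be lower. If the gap largely closes at matched pH, you have your answer. If it persists, add calcium chloride to the bog water to match the lake, and little change would point to the organic matter itself. Copper missing from the balance is probably still on the cartridge or bottle walls.

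Acid does release some copper from its ligands, but in fresh water starting near pH 8, better ligand retention generally outweighs that loss. Expect the lake's copper recovery to rise, perhaps doubling, while carbon rises more. The already acidic bog may not gain, which your split will show. For copper yield from the lake, or for comparing organic matter, use pH 2. For intact natural copper complexes, also extract at native pH, rinse with ultrapure water since an acidic rinse can strip copper, and report an operational fraction alongside the pH. If you need total organic complexation, use competitive ligand exchange voltammetry.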